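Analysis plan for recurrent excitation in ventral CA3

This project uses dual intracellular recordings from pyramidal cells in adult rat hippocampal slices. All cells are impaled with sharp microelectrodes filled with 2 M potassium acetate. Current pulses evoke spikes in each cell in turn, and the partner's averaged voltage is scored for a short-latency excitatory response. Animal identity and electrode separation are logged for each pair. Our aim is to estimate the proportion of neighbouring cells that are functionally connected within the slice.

We will estimate connectivity as detected connections divided by tested directions, with a 95% interval obtained by resampling animals. This fraction can be misleadingly low when patch pipettes approach under pressure, possibly because spilled ATP and GTP suppress transmission. Our sharp electrodes contain only potassium acetate, so that source of masking is absent, and we will use the ordinary estimate without a nucleotide comparison or adjustment. We will report both counts, the filling solution and cell spacing, noting that very weak responses and connections cut during slicing go uncounted.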